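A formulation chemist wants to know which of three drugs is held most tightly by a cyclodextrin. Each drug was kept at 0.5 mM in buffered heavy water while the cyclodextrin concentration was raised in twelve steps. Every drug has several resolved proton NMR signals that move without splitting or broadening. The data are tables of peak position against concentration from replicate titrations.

Most people would first fit one convenient peak per drug and sort the dissociation constants. Deriving the curve shows why another peak could reverse that order.

In fast exchange, proton i appears at the population average of its free and bound positions, so δᵢ = δ₀,ᵢ + Δδmax,ᵢ·f, where f is the bound fraction. For total drug P and cyclodextrin L, 1:1 binding requires Kd = (1 − f)(L − Pf)/f. Solving gives f = [S − √(S² − 4PL)]/(2P), with S = P + L + Kd. With L in excess, this becomes L/(Kd + L).

Far below saturation, the shift change then reduces to (Δδmax/Kd)·L. A straight line therefore fixes only a ratio and cannot be ranked. Tiny shifts also mislead, because noise hides their curvature. Yet f is common to the whole molecule, so its protons can share one Kd while keeping their own δ₀ and Δδmax. Large shifts dominate that fit, whereas an average of separate constants gives poor curves equal say. The procedure follows from this.

1. Fit every resolved, nonexchanging proton alone, inspect its saturation, and note regions without probes.
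2. Expose instability through several hundred refits with varied starting values and one random point omitted. That spread understates uncertainty, so bootstrap the confidence intervals.
3. If the protons agree, or only small or nearly linear shifts disagree, fit the shared Kd and display the individual spread.
4. If large, saturating shifts conflict, report separate apparent constants. Warning signs are systematic shared-fit residuals or intervals for log Kd differences that exclude zero. Competing 1:1 geometries still predict one Kd, so investigate multiple occupancy, pH, metals and reference drift.
5. Rank about 10,000 bootstrap draws and count each drug's placings.
6. Rerank without each proton in turn. Claim only orders that survive, and name any proton that changes one.

Pooling is supported for cyclodextrin–drug complexes with Kd around 0.1–1 mM, but an important ranking still deserves a second technique.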